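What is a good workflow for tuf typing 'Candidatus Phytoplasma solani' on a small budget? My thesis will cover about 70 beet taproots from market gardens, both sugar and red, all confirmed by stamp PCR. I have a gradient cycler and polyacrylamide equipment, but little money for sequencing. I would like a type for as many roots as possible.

Best answer: Notice that you are asking for near-complete results from a test that had no part in selecting your samples. Proof that something is present doesn't ensure that a different assay will see it, or name it correctly. The textbook tuf method could cost you almost half your sugar beets and possibly most red ones, and would file tuf-d under tuf-b.

Since the standard primers miss so many infected taproots, for reasons still open, work in two passes. Run Tuf1f/Tuf1r and then fTufAy/rTufAy, looking for about 940 bp. For very weak or empty lanes, go back to the extract with fusAF1/tufBR1, followed by semi-nested fusAF2/tufBR1, choosing annealing temperatures by gradient on a known positive. Expect to regain most. Finally, digest separately with HpaII (37°C) and TaiI (65°C), and use 8% gels with primer-matched references. TaiI identifies tuf-d without your having to sequence every root.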